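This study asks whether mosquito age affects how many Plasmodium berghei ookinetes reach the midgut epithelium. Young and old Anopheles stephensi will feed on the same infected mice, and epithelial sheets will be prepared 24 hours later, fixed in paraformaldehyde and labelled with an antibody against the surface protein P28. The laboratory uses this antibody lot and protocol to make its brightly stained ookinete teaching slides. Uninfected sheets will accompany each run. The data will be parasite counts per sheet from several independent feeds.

Counts from the fixed sheets will be analysed directly. Fixation undermines such counts when it prevents the antibody from binding, as apparently happens with the anti-Pfs25 clone 32F71 on paraformaldehyde-fixed Plasmodium falciparum ookinetes. Infected guts can then appear empty, and negative controls give no warning. Here, the same antibody lot already stains ookinetes brightly under the same protocol. That is the positive evidence required, so we will keep the standard preparation without adding unfixed guts or serial sections.

An observer unaware of age group will count labelled ookinetes across each whole sheet. Uninfected sheets will define background. Sheets with missing tissue will be excluded before the groups are revealed, and complete sheets without parasites will be retained as zeros.

We will fit a negative binomial model to ookinetes per sheet, with age group as the predictor and feed as a blocking factor. The primary result will be the ratio of mean counts with its 95% confidence interval. The proportion of sheets carrying at least one ookinete will be reported as a secondary outcome.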